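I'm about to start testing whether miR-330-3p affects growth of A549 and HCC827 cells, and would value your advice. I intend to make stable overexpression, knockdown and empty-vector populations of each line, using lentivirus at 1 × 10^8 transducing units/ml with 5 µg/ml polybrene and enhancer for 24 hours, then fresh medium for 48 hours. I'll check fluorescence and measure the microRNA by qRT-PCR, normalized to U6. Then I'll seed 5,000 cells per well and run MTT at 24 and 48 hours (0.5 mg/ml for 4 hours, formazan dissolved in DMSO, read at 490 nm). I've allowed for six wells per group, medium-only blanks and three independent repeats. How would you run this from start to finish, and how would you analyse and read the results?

Let's first ask whether transduction itself could change growth. It can, but our empty-vector cells get the same treatment, so only unequal exposure would mislead us much. Matched doses and recovery should keep that small.

Could the assay saturate? With doubling times of roughly one day for A549 and longer for HCC827, 5,000 cells become at most about 20,000, against roughly 30,000–40,000 at confluence in a 96-well plate. We have room, and a cell dilution series will confirm linearity.

Could knockdown escape our qRT-PCR? Sponges can sequester microRNA without destroying it, so unchanged levels would call for a target reporter.

We can therefore proceed as planned. For 10^5 cells, 10 µl of virus gives a multiplicity of 10. After the 72 hours, we check fluorescence, select or sort stable populations, and confirm expression against U6 by ΔΔCt. We seed equally, ideally adding a baseline plate after attachment, then run MTT, dissolve fully and read at 490 nm. We subtract blanks, average the six wells, and compare each construct with its vector control across three repeats, using two-way ANOVA for each line. A 20% faster growth rate gives roughly 30% more signal over two doublings. Higher signal with overexpression and lower with knockdown supports growth promotion, and the reverse supports suppression. Cell counts would confirm that this reflects number rather than metabolism.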